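Anyone applying a reporter gene to a sealed epithelial sheet would assume that the few cells lighting up belong to it. They can instead be stray cells lying on top, which flattened images merge with the layer beneath. A measurement blind to position turns "on" into "in".

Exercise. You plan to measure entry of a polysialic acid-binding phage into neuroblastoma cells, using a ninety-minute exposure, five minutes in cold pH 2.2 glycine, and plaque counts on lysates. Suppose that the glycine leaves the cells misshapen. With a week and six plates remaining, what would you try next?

Solution. Lysis erases position, so anything still outside gets scored as inside. The lysate is our flattened image, and membrane-bound phage our stray cells. Milder acid might improve the cells' appearance while leaving entry overestimated. Stray cells can be spotted in side views, but a plaque reveals nothing of its origin, so we need removal.

Even pH 2.2 can leave this phage attached, and proteases only partly inactivate it. Occupy its binding sites instead. Incubate the cells three times, for five minutes each at 37 °C, in fresh medium with 1 mg/mL polysialic acid, then wash five times with PBS. Process matched cells without lysis, confirm that their titer is comparatively small, and subtract it from the lysate's.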